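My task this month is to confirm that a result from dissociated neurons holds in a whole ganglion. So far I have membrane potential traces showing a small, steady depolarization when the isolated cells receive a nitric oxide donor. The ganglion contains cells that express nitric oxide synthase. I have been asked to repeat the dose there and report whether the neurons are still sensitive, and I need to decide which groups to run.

A response to added modulator reflects only the room left by the tissue's own supply. If local nitric oxide already saturates these neurons, simply repeating the dose would make them look insensitive. I therefore need ganglia pretreated with synthase inhibitors alongside time-matched vehicle controls. Both get the unchanged donor dose, which bypasses the enzyme. I will subtract the starting potential from the potential at three minutes, reading between spikes. If only the inhibited group approaches the culture response, I will report that endogenous release probably masks their sensitivity.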